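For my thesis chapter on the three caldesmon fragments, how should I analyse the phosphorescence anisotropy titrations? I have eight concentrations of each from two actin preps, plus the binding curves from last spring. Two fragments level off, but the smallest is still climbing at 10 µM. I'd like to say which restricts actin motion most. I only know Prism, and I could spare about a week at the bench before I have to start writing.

Plot the anisotropy change against the fraction of actin occupied, and compare the fragments at equal coverage. This separates how well each binds from how much it restricts motion, and the smallest may be climbing simply because it binds more weakly.

First check whether last spring's curves match your anisotropy conditions, including actin concentration. If not, remeasure all three. Pelleting gives apparent constants that may transfer for one fragment but not another, even allowing for depletion, and overestimated coverage makes each bound molecule look less effective.

1. Use the same measure throughout, such as final anisotropy over a fixed time window, and subtract each prep's actin-only value.

2. Calculate coverage from the Kd and stoichiometry measured under matching conditions, allowing for depletion. In Prism, enter the user-defined equation Y=D*((S+X+K)-sqrt((S+X+K)^2-4*S*X))/(2*S). X is total fragment, K is Kd, S is actin concentration divided by actins per fragment, and D is the change at saturation. Everything multiplying D is the coverage. If binding was clearly cooperative, use the measured binding curves instead.

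3. Fix S and K, and fit D separately for each prep. Repeat with K at its confidence limits to see whether the ranking survives. Treat D for the smallest fragment as an extrapolation.

4. Plot the change against coverage and compare at a level all three reach. A straight line supports the fit, whereas early levelling suggests effects spreading to unoccupied subunits, in which case use the observed plateaus, which don't depend on the binding curves. If the fragments span different numbers of actins, also compare per bound molecule.

5. Spend the week on a third actin prep with all three fragments, taking the smallest to 20 and 40 µM if it stays soluble. Pellet matching samples across each titration, with the same actin concentration, label, buffer, temperature and any phalloidin. Increase the volume for measurable pellets, say 200 µL at 1 µM actin. Also spin the highest concentrations at about 10,000 g for 15 minutes, because bundling can keep anisotropy climbing.

6. Show each prep's values and the mean, counting preps as your replicates. With three, you can use repeated-measures ANOVA with Tukey comparisons, emphasizing the differences and their confidence intervals.

If the smallest still doesn't level off, report its largest change as a lower bound and rank the three at matched, measured coverage. That is a sound thesis result.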